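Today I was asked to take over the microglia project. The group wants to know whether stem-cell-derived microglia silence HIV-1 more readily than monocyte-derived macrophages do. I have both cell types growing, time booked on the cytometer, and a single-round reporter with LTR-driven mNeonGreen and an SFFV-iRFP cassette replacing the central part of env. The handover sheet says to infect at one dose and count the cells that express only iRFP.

That cassette interrupts the tat/rev intron, so I could be counting cells that my vector has deprived of Tat and Rev. I'll use an env-deleted version with the marker after both second coding exons, giving up Nef. Experience differs across labs, and microglia may differ too, so I'll transfect both versions and their parent and check tat/rev RNA against gag.

One dose won't do either, since whichever cells take up more vector could look less latent. I'll titrate, divide double positives by all iRFP-positive cells, and compare at equal total infection.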